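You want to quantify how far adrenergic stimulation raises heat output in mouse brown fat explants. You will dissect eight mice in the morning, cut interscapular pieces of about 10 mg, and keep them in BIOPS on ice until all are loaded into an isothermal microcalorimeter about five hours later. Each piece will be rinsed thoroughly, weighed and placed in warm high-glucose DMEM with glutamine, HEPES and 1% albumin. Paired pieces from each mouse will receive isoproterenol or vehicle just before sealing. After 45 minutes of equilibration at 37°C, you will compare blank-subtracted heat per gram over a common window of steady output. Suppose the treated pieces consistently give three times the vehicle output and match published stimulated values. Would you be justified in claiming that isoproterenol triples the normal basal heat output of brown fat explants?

Pairing within each mouse takes care of differences between animals, and blank subtraction over a common steady window removes most of the heat from loading and from the medium. Oxygen is less certain, because a 10 mg piece is about two millimetres across and its centre may go short. That would mainly restrain the stimulated pieces, though, so it would not manufacture a threefold response. I believe the ratio for the tissue as prepared.

But are the vehicle pieces at a normal baseline? They will have spent five hours in a cold solution designed to mimic cytoplasm, containing nearly 6 mM ATP. Outside intact cells, ATP is broken down to adenosine, which suppresses cyclic AMP and lipolysis through A1 receptors at nanomolar concentrations. Five hours allows nucleotide to soak deep into a piece, whereas rinsing mainly clears its surface. Even 99.9% removal would leave about 6 µM in the tissue's extracellular fluid, ready for conversion on warming. Cells also clear adenosine, so I cannot say how long inhibition would last, but I cannot assume that 45 minutes in a sealed vial ends it, or reverses the ion shifts caused by cold storage.

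This need not affect both groups equally. A strong dose of isoproterenol can override adenosine's restraint, while the vehicle pieces have nothing to oppose it. Matching published stimulated values therefore shows that the tissue can still respond, while leaving my denominator untested. If fresh tissue gave two units at rest and three when stimulated, storage that halved only the resting output would turn a 1.5-fold effect into a threefold one. All eight mice would agree, because all were stored alike.

I could claim a tripling in BIOPS-stored explants, but not a tripling of normal basal output. Suppression is plausible rather than proven, so I would run a few mice with promptly loaded pieces that never meet BIOPS alongside stored pieces, giving vehicle or isoproterenol to each kind, and base the broader claim on the fresh tissue.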